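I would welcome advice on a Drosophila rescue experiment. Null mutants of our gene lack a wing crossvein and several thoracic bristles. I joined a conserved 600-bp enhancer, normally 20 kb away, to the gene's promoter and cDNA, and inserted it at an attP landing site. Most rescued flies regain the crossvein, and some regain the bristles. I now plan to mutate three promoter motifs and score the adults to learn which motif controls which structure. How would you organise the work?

A motif's apparent importance in a rescue assay depends on how well the rest of the construct works. An enhancer cut close to its conserved core may be only just sufficient, so losing a modest promoter input abolishes a process that would survive with a longer fragment. Your incomplete bristle rescue makes this a real possibility, and a motif that mainly serves the vein could appear essential for both structures.

1. Before mutating anything, clone several kilobases of native DNA around the enhancer, extending on both sides. Keep the promoter, cDNA and landing site the same. This is the step most likely to change your conclusions.

2. Compare the short and long constructs with wild type and with nulls carrying an empty vector. For each structure separately, divide the number of flies in which it is restored by the number scored of that genotype. A combined score would let good vein rescue hide poor bristle rescue.

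3. Build all three mutations on the fragment that comes closest to wild type for both structures. If neither restores bristles well, try more flanking DNA first.

4. Score each mutant beside its matching intact construct. Count partial or abnormal structures separately from absent ones, and confirm them under the microscope, because forming a structure and completing it may have different requirements.

5. If a mutation removes both structures, retest it with a longer enhancer fragment. If bristles return while the vein stays missing, the motif is dispensable for bristles in that context.

6. Cross-check in an allele that affects only one structure, if you have one, and edit the endogenous motif before claiming absolute necessity.

The direct support for this precaution is narrow and comes from a plant gene, Lotus NIN, where about 5 kb is a good working size. Your own length comparison must set the size for flies.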